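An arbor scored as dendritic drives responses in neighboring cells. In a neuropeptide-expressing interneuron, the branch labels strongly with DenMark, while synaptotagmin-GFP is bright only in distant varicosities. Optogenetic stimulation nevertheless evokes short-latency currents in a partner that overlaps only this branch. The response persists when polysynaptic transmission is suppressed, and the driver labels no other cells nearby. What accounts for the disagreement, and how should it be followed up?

The branch is probably both an input and an output. DenMark shows dendritic character without excluding release, and many fly dendrites carry presynaptic sites. In peptidergic neurons, synaptotagmin-GFP may mainly follow dense-core vesicles, so bright varicosities do not show that it would detect small clear-vesicle synapses elsewhere. Fast currents would suggest a classical cotransmitter. The main alternative is a gap junction, which would also survive suppression of polysynaptic transmission.

The quickest way to separate these is to repeat the recording in about 100 to 200 µM cadmium or calcium-free saline. A chemical response should disappear, whereas electrical coupling should persist. Confirm that light still depolarizes the interneuron.

If transmission is chemical, try the antagonist for the likely transmitter, such as mecamylamine for acetylcholine or picrotoxin for chloride-mediated inhibition. Compare nsyb::GFP with peptide staining, since nsyb::GFP without peptide on this branch would suggest clear-vesicle output. Then express Brp-short, or tag endogenous Brp in that cell, and look for puncta against the labeled partner. If it is electrical, test whether hyperpolarizing steps pass between the cells, and knock down innexins, starting with shakB.

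Include an opsin control without the driver, since leaky expression in the partner could also give a cadmium-resistant current. Restricting light to the branch under TTX and 4-AP helps locate release, and EM can settle ambiguous chemical contacts, although connectomes generally miss gap junctions. Meanwhile, describe the arbor as DenMark-positive with evidence of functional output.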